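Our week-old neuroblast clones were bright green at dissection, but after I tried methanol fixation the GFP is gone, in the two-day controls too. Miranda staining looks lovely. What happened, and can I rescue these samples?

Methanol denatured the GFP, which destroys its fluorescence but leaves Miranda detectable by antibody. The protein is usually still there, so there's a good chance of rescue with anti-GFP.

- Unmount if necessary, rehydrate anything still in methanol, wash in PBS with 0.3% Triton, and block in 5% serum.
- Incubate overnight at 4°C with a polyclonal anti-GFP from a different host than your Miranda antibody, such as chicken at 1:1,000.
- Wash and add a cross-adsorbed 488 secondary for two hours at room temperature.

Try a few control brains first. If they stay blank, you'll need fresh dissections. Fix those in 4% methanol-free formaldehyde for 20 minutes, which preserves GFP and also works for Miranda.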